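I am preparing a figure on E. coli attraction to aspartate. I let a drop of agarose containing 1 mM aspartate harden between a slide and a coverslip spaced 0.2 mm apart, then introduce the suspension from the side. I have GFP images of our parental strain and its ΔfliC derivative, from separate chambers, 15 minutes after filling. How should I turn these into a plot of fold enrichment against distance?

What stands out is that your agarose hardened before the bacteria went in. That order can leave the ΔfliC cells with an empty zone around the drop, followed by a normal plateau. The likely reason is a coat of stationary liquid that the suspension never displaces, however thoroughly you mix it beforehand.

The time to cross a width w is roughly w²/(2D). With D near 0.2 µm²/s, ΔfliC cells diffuse only about 20 µm in your 15 minutes. Swimmers spread with a D about a thousand times larger. A parent-to-ΔfliC ratio can therefore become enormous without any aspartate sensing.

Before making the figure, add two motile references: the parent facing plain buffer agarose, and a Δtar strain facing aspartate. Neither should gather appreciably, and Δtar also controls for aspartate metabolism. Photograph opposite sides of about four separate drops per condition, always at 15 minutes.

Mark the gel edge in bright field and measure all distances from it. Do not use the place where GFP cells begin. Calculate density in concentric rings no wider than 10 µm, and express each profile as a fraction of its own distant plateau. Then plot, for each motile reference:

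Enrichment(x) = normalized parent density with aspartate at x / normalized reference density at x.

Show ΔfliC separately, giving the distance at which it reaches half its plateau as the gap width. Its dip is no evidence of repulsion.

Support for this effect is limited and its cause has not been tested directly. You can check it by filling a buffer-only chamber with ΔfliC cells and inert beads of similar size. Both should be missing from the rim from the start, while swimmers should enter it. A rim that expands suggests flow. One that also blocks swimmers suggests a gel skirt or a wrongly marked edge.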